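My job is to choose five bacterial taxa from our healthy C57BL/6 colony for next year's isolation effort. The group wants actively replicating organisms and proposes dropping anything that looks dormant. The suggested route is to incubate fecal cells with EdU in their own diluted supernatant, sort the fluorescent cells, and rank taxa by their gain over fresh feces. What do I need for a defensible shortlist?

A hasty shortlist would rank little more than background, because mouse fecal bacteria show essentially no EdU labeling in supernatant alone. Mixing that supernatant 1:1 with reduced BHI gives a sortable population, with labeling near that of pure broth, so that is my essential change.

1. Working anaerobically until fixation, I will disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. I will remove debris at 700 × g for one minute, then pellet the cells at 6,000 × g for three minutes and save the supernatant.
3. I will combine that supernatant with an equal volume of autoclaved, reduced BHI containing hemin.
4. After washing and resuspending the cells in reduced PBS, I will dilute them 1:10 into the mixture.
5. They will get 20 µM EdU for three hours at 37°C, beside no-EdU controls. Less time weakens labeling, and extra EdU adds little.
6. I will fix in 40% ethanol, click with 5 µM far-red azide, wash, and counterstain with SYBR Green.
7. I will subtract the clicked no-EdU background from the positives and divide by all DNA-stained cells. This fraction varies by cohort, so I need it before booking. Sorting time is target cells ÷ (labeled fraction × event rate × recovery).
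8. I will sort, then sequence the positives, starting community, whole incubated community and sheath fluid.

The ranking needs the incubated community as its reference. Incubated samples have fewer taxa and a different composition, so a gain over fresh feces could appear without any preferential labeling.

I also cannot equate missing with dormant. Certain human gut isolates of Bacteroides and Akkermansia grow in pure culture without labeling. Even my positives show replication in this medium, which may favor abundant, fast-growing taxa.

I will shortlist the five taxa most enriched over the incubated community, and call no absent taxon dormant without confirming that it can label.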